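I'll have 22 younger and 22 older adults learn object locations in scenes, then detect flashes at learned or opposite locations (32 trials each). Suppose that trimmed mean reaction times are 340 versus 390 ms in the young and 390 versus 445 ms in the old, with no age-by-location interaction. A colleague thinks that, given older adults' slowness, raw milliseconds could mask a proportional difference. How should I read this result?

The comparison in milliseconds assumes that baseline speed drops out on subtraction. That holds if ageing adds a fixed delay, such as slower response execution. If ageing instead stretches every processing stage, an unchanged attentional benefit should grow in milliseconds, and equal raw benefits could conceal a proportionally smaller one. The colleague's concern is therefore reasonable in principle, and the means show how much it matters here.

The younger group gains 50 ms and the older group 55 ms. Relative to opposite-location times, these are 50/390, or 12.8%, and 55/445, or 12.4%. Using learned-location times as the denominator gives 14.7% and 14.1%. Either way, the groups differ by only about half a percentage point.

Equivalently, the older adults are about 14–15% slower overall. Purely proportional slowing would turn a 50 ms benefit into about 57 ms, while a fixed delay would leave it at 50 ms. The observed 55 ms lies between these predictions and only 2 ms from the proportional one. Scaling would matter with much greater slowing: at 50%, for example, the expected benefit would be 75 ms.

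The remaining risk is treating a nonsignificant interaction as exact equality. If individual benefits have a standard deviation of roughly 30 ms, 22 people per group give a 95% interval of about ±18 ms around the age difference. That would exclude loss of most of the benefit, but leave a modest difference possible. It also dwarfs the discrepancy between the two scales.

The result should be read as slower responding in older adults with a similar benefit from learned locations, about 13% in both groups. No meaningful proportional difference is hidden in these means. Reporting each participant's proportional benefit, or an analysis of log reaction times, with the confidence interval for the age difference, should answer the colleague and leave the conclusion unchanged.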